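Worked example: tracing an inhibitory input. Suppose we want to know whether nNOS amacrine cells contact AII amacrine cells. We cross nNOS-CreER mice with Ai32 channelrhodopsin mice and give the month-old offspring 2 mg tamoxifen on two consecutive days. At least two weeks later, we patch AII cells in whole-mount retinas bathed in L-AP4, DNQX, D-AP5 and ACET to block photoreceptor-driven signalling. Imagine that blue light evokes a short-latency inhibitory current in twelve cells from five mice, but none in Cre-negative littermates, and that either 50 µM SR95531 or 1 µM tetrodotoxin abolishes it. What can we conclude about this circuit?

The signal begins with light opening channelrhodopsin in cells that underwent recombination. Photoreceptors also absorb that light, but the blockers interrupt their output, and the silent Cre-negative retinas show that nothing appreciable escapes by this route. Depolarisation must then reach the release sites. Its dependence on tetrodotoxin-sensitive channels might suggest an intervening neuron, but wide-field amacrine cells use spikes to drive their own distant terminals, so a direct connection can be abolished too.

The released transmitter could act on a relay cell. However, glutamatergic relays are blocked, and GABA would ordinarily inhibit an intermediate amacrine cell. Disinhibition or rebound would fit poorly with a prompt inhibitory current. Block by SR95531 identifies GABA-A receptors as the essential step.

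Finally, the current must reach the pipette. AII cells are electrically coupled to one another and to ON cone bipolar cells, so some could originate in a neighbour. Current from another AII would leave the conclusion intact. To overturn it, essentially the whole response would have to arise in bipolar cells and survive attenuation across the junctions, which is less likely than input to the AII itself. Reversal near the chloride equilibrium potential would support that reading.

The results therefore support functional, spike-dependent GABAergic input from nNOS-CreER-labelled amacrine cells to AII cells, acting through GABA-A receptors and most likely monosynaptic. They do not identify the nNOS subtype responsible. Recovery of the response with 4-aminopyridine in tetrodotoxin, or anatomical identification of the synapses, would strengthen the case for direct contact.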